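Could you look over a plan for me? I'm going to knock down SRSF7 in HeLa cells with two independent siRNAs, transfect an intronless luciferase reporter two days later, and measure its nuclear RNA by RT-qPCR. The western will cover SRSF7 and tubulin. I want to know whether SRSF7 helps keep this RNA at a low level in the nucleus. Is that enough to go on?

Yes, your design answers that question. The knockdown that needs more care in HeLa cells is SRSF3, which also lowers RBM7, ZCCHC8 and MTR4, the proteins of the nuclear exosome adaptor NEXT. An RNA may then accumulate simply because decay machinery is missing. You are targeting SRSF7, whose knockdown spares those proteins in HeLa cells, so your western can stay as it is.

Transfect each SRSF7 siRNA and a control siRNA at 20 nM, add the reporter 48 hours later, and harvest 24 hours after that. Split each sample between protein lysate and nuclear RNA. Load equal protein and confirm that SRSF7 falls relative to tubulin. Treat the RNA with DNase, as you would for any plasmid reporter, then normalize reporter RNA to GAPDH and to the control siRNA sample.

If both siRNAs deplete SRSF7 and raise the reporter across your biological replicates, conclude that SRSF7 helps limit the nuclear level of this RNA.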